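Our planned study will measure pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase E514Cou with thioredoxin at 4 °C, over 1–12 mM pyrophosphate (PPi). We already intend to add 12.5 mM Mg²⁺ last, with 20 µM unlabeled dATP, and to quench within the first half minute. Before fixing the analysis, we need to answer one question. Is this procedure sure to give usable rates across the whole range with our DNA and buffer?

We expect it to work, but it is not guaranteed. With this enzyme at 4 °C, a magnesium start produces single-exponential dATP release and rates on one hyperbola up to 12 mM PPi, even though Mg-PPi solubility is near 5 mM. That behavior is established for one DNA substrate and buffer. Slow precipitation is its probable explanation, and the half-minute delay is too approximate to serve as our cutoff.

We will therefore set the cutoff by observation. We will prepare 12 mM PPi with 12.5 mM Mg²⁺ and with 20 mM Mg²⁺, at matched ionic strength, and time the first haze in enzyme-free copies at 4 °C. Only samples quenched earlier will be analyzed.

We will then compare reaction rates in those two mixtures, since even an excellent hyperbola leaves open whether falling free Mg²⁺ adds to the curvature. If the rates differ beyond experimental error, the titration will be repeated at constant free Mg²⁺. If they coincide, we will fit the full range without metal-occupancy scaling and report apparent constants.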